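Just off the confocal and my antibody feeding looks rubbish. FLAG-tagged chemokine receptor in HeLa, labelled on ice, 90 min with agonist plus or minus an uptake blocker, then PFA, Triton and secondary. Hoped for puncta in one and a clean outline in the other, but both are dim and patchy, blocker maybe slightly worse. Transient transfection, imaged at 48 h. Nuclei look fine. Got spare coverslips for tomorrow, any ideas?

My best bet is that the antibody came off during the 90 minutes, or little bound to begin with. Degradation after uptake could dim the agonist sample, but a working blocker should have preserved the outline. Poor expression is the other main suspect.

Tomorrow I'd run these:

- Fix one coverslip straight after labelling on ice. A bright outline means you're losing signal during the chase.
- Fix and permeabilise another, then stain for total FLAG. Few positive cells suggests poor transfection, while bright interiors without an outline suggest poor surface delivery. If it's blank, check the secondary too.
- Shorten the agonist treatment to 15 and 30 minutes, with and without blocker, and include a no-agonist control.

Label with about 5 to 10 µg/ml antibody for 45 to 60 minutes on ice. Check which clone you have, because M1 needs calcium, so keep 1 mM in all labelling and wash buffers. Triton can also make membrane staining patchy, so try 0.1% for just five minutes, or use saponin.

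For a clearer readout, apply one secondary before permeabilising and a different colour afterwards, so internalised receptor carries only the second. If feeding stays dim but total FLAG looks good, treat with agonist first, then fix and stain.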